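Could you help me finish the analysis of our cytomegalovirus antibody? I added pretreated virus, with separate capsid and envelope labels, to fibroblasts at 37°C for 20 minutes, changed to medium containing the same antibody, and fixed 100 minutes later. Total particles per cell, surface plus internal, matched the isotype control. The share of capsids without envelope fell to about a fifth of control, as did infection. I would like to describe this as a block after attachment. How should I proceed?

Binding measured on ice can mostly reflect loose tethering, hiding a loss of the firmer attachment that develops in the warm. That matters when cold counts are the only evidence. Your cells met the virus at 37°C, and you scored totals and penetration separately, so your reading stands.

Report both treated-to-control ratios with their variation across replicates. Multiplying about 1 for retention by about 0.2 for penetration gives relative capsid delivery of roughly 0.2, which accounts for your infection result. Go ahead and write that the antibody inhibits penetration in fibroblasts without detectably reducing attachment.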